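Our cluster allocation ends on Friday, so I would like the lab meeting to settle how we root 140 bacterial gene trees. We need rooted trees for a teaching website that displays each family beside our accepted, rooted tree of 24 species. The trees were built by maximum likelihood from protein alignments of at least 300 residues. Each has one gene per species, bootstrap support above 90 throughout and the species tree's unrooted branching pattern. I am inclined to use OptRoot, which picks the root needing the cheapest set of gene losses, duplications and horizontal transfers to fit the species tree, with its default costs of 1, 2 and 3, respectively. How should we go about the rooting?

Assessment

Every gene tree has one gene per species and the same unrooted shape as the species tree, which largely settles the matter. An unrooted binary tree of 24 tips has 45 branches, and exactly one corresponds to the accepted species root. Rooting there reproduces the species tree, requires no duplications, losses or transfers, and costs zero. Rooting anywhere else creates at least one conflicting clade, which needs at least one event to explain it.

The default costs do express a preference, since they penalise transfer most heavily even though it is common in bacteria. That could steer the root in discordant families. Here, however, zero beats every positive total, so any positive costs select the same branch and there is nothing to tune.

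Reconciliation can also mistake reconstruction errors for evolutionary events and shift the root to accommodate them. These trees have strong support and no conflicting branches, so there is nothing to accommodate. Unequal evolutionary rates, which can mislead midpoint rooting, do not enter a score based on branching pattern.

Using the species tree as the guide also means that the gene trees inherit its root, so their agreement is not independent evidence for it. A transfer near the base could even have changed a family's true root while leaving the unrooted pattern intact. That would matter in a study testing the species root or counting ancient transfers. The purpose here is to display families beside an accepted tree, and the simplest history consistent with the data serves that purpose well.

The meeting can approve OptRoot with its default costs for all 140 families. Given the stated topologies, it is mathematically certain that the cheapest root lies on the branch matching the species root. Trees this small need very little computation, so the job should finish comfortably before Friday.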